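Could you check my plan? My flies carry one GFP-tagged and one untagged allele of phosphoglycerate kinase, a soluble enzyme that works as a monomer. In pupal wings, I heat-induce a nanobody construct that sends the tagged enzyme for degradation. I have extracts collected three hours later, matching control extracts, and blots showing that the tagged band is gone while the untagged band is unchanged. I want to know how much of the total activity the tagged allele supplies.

Extracts like these contain the summed activity of individual enzyme molecules, so destroying one pool subtracts its contribution. You can use the ordinary subtraction here.

That reasoning can fail when the target is a scaffold in a multivalent assembly. Suddenly extracting tagged molecules may then disable complexes that also contain untagged ones, and a normal band says little about function. Your enzyme works as a soluble monomer, so the surviving molecules have no shared assembly to lose.

Measure initial rates with saturating substrates, in a range where rate is proportional to the amount of extract. Subtract the blank and normalize to total protein. Use equally heated siblings without the nanobody construct as the reference, since heat itself may alter metabolism. Then calculate the tagged share as 1 − (depleted activity ÷ reference activity), and report its uncertainty across independent collections.

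Expect about half if both alleles are equally expressed and the tag is harmless. Your three-hour collection is sufficient, because the blot confirms depletion at the time of the assay.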